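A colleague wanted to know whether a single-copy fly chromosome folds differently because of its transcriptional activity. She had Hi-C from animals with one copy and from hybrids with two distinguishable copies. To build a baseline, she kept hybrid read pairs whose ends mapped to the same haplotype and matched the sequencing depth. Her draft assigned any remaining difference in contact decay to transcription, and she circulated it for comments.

**Review:** The baseline needs replacing. Those phased reads came from chromosomes that were paired when they were fixed, and discarding inter-homolog reads cannot undo their shape. Subtraction predicts a steeper curve because inter-homolog contacts make up more of the signal at long separations. A simulated chromosome that actually loses its partner gives a shallower curve, apparently because it becomes more flexible. The draft could therefore credit transcription with a change that needs no transcriptional difference.

The revision should model the chromosome as a self-avoiding, semiflexible chain of 10 kb beads labelled by state. In one condition, start homologs together and tether about 100% of active, 75% of Polycomb and 50% of other beads. In the other, start them apart, omit the tethers and rerun the dynamics with nothing else altered. Sample a few hundred trajectories, count contacts within 160 nm, and compare the log-log slope shift with the measured shift, using unphased two-copy data.

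Support for this effect comes from a single model, so she should also check its prediction that inactive chromatin shares the shift.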